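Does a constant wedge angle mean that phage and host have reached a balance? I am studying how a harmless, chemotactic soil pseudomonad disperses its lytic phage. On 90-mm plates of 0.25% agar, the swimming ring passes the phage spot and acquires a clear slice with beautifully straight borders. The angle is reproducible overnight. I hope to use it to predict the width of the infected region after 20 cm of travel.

That angle cannot establish a lasting balance. Where hosts die, attractant goes unused, and the resulting sideways gradient steers surviving swimmers into the slice. Its borders may eventually meet in a lagging cusp. Phage can still travel there, but they leave a thin trail, so your extrapolation could greatly exaggerate the width.

Measure over the distance you care about. Passage cells from the ring until migration speed stops changing, then start them near one corner of a 24-cm plate. Put phage about 2 cm ahead, using a dilution series across plates, and add mineral oil to limit evaporation. Record for roughly two days, or longer if your ring is slow.

Subtract each image from the next to locate the active front, and measure the opening there, since lysis farther back can continue independently. A steady state requires both a width plateau and equal infection and front speeds.

This behavior is established for few phage-host pairs, so let the large plate decide whether your pseudomonad closes the gap and keeps carrying phage.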